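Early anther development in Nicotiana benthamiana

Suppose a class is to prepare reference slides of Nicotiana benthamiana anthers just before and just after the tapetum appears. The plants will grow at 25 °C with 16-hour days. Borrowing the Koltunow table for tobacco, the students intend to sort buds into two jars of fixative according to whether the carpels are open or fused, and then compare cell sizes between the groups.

This plan uses one organ to date another, and the two need not keep step. In Xanthi tobacco at 23 °C with 9-hour days, the inner tapetum develops while the carpel tips remain unfused. The pistil then indicates stage −6 although the anthers have reached −5. Whether N. benthamiana behaves similarly is an open question, but if it does, the first jar will contain both kinds of anther.

Test the marker before sorting. Section about ten buds from several plants, covering the period of closure and including several with tips that almost meet. In tobacco this means pistils of roughly 0.5–1.5 mm, a range that may need adjusting for another species. For every bud, write down separately whether the carpels are fused, whether an inner tapetum is present and whether an outer tapetum is present. Inspect the side facing the connective carefully, because the inner layer can occur alone.

If tapetum appears only with fusion, the class can use its two jars. If even one unfused bud has an inner tapetum, assign every slide by the anther's own anatomy.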